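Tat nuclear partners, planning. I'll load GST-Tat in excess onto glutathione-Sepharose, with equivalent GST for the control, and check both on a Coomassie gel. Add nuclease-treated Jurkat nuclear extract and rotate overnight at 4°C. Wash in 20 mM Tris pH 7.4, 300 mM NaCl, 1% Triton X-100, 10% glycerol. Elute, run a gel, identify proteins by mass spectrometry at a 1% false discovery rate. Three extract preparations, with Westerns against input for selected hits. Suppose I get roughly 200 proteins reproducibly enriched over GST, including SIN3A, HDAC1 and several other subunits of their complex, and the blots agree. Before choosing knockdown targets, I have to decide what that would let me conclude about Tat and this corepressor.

What the mass spectrometer reports is protein retained on Tat beads more than on GST beads, and the Westerns confirm that same retention. So I ask what I'd see if Tat had no affinity for this corepressor.

Tat is very basic, and GST doesn't match its charge, so densely loaded beads could collect acidic proteins. But 300 mM NaCl disrupts much weak electrostatic binding, Triton reduces hydrophobic sticking, and nuclease removes most of the DNA and RNA that could bridge Tat to chromatin proteins. Some of my 200 will still be incidental. For charge alone to explain this complex, though, it would have to survive those washes in all three preparations. That is possible, but I wouldn't make it the leading reading or delay knockdowns for it.

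I also have to remember that SIN3A, HDAC1 and their partners travel together. One contact, even through another protein, could recover them all. Several subunits therefore make me confident that the assembled complex is present, without providing independent evidence that each binds Tat. HDAC1 alone would be more ambiguous, since it also belongs to NuRD and CoREST.

I'd conclude that the SIN3A–HDAC1 complex reproducibly associates with recombinant Tat in nuclease-treated Jurkat nuclear extract, directly or through a partner. That justifies knockdowns, while leaving association in cells and any effect on Tat function to be tested. I'd start with SIN3A and a complex-specific subunit from my list, since HDAC1 depletion affects other complexes and can be buffered by HDAC2.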